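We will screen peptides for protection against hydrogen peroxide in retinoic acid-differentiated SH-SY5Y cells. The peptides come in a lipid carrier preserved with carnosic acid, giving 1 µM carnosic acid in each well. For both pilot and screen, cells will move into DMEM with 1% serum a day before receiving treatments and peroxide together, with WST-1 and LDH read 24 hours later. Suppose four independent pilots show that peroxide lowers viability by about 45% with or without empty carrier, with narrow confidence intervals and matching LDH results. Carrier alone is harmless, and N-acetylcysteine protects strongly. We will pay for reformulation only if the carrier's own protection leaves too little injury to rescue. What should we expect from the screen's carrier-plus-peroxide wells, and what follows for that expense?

The carrier delivers 1 µM carnosic acid, which can scavenge oxidants and induce antioxidant defences through Nrf2. Induction takes hours, however, and the peroxide arrives at the same moment and should do much of its damage early. The preceding day in low serum involves no carrier, so it gives the preservative no head start. Low serum could increase its free concentration, but the pilots already included that condition.

I next need to know whether the assays could be concealing protection. WST-1 reports dye reduction, which depends on metabolism as well as cell number, and a reducing compound can add colour directly. That would make the carrier look protective, whereas no such shift appeared. LDH reports enzyme activity in the medium, so lipid damage to membranes could raise it and enzyme inactivation could lower it. Carrier alone is harmless, though, and hiding a real rescue would require errors of matching size in two assays that move in opposite directions with injury. That seems unlikely.

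The insult might instead be too harsh for anything to help, but a 45% loss leaves room for movement either way, and N-acetylcysteine protects strongly. It may work partly by consuming peroxide, so it does not promise that any peptide will succeed, but it does show that prevention of injury is detectable. Any pyruvate in the DMEM would also consume peroxide, and that effect is already included in the measured loss.

Four independent pilots with narrow intervals, using the screen's own medium and timing, therefore answer the spending question directly. Even a small undetected benefit from carnosic acid would leave most of the injury available for rescue.

I expect the screen's carrier-plus-peroxide wells to show about 55% of untreated viability, with LDH release similar to peroxide alone, and I would not pay for reformulation. I would keep empty carrier plus peroxide on every plate as the comparator for the peptides, and dilute the peroxide freshly for each run. I am quite confident of this forecast for the simultaneous treatment schedule described.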